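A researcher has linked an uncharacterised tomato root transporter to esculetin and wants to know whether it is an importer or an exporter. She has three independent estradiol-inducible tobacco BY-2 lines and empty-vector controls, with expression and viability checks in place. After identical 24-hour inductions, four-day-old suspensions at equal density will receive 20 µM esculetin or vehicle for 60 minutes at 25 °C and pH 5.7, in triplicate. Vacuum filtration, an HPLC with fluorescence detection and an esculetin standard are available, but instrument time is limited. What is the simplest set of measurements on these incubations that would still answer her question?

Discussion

The tempting measurement is free esculetin in filtered cells, with more than the control indicating import and less indicating export. That works only if the esculetin peak tracks the net amount that entered.

Passive entry is one consideration. At pH 5.7 esculetin is largely neutral and should cross membranes unaided. This may reduce an importer's contrast, but it also gives an exporter something to remove, so no separate preloading is needed. Medium trapped in the filter cake is another, and a brief cold wash applied equally to all samples handles it.

Metabolism is harder to dismiss. Tobacco cells readily glucosylate hydroxycoumarins and store the products in the vacuole, and an hour may convert much of the incoming esculetin to esculin and its isomer cichoriin. These elute separately from the standard. Free esculetin could therefore be a small, nearly constant remainder even when uptake differs substantially, making an active transporter look inert. Hydrolysis returns both glucosides to the one compound she can quantify, without adding injections. Some methylation to scopoletin may escape this recovery, but a similar fractional loss across lines should preserve the direction.

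Measuring only the medium would seem to avoid conjugation, but esculetin is a catechol that wall peroxidases can oxidise, so disappearance need not mean entry. Modest uptake would also be a small difference between large numbers. The cells are the better sample.

She should therefore filter, wash, weigh and extract the cells in methanol, remove the solvent, treat with β-glucosidase and measure total esculetin per gram, once per incubation. Vehicle triplicates can be pooled within each line for background subtraction. As the one precaution, she should run one extract before and after hydrolysis to confirm that the glucoside peaks disappear and esculetin rises. Totals consistently above empty vector across the three lines support import, and totals below it support export, assuming the protein sits in the plasma membrane. A consistent shift would be fairly convincing, whereas no shift would leave the direction unresolved.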